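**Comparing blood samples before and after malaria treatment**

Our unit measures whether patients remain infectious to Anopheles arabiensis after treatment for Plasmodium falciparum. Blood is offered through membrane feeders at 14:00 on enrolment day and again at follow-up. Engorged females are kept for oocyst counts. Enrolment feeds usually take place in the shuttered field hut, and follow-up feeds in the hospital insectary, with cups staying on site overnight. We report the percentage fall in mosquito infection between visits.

1. **Use identical lighting at both visits.** Keep cups dark for three hours before the meal, under foil during it, and in opaque boxes for about 18 hours afterwards, then resume 12:12 lighting. Darkness around feeding increases infection in Anopheles coluzzii, so a dim enrolment site could exaggerate the drug's benefit.

2. **Do this even when timing and engorgement match.** The effect occurs at the same hour and with similar meal sizes.

3. **Run both kinds of visit at each site, and check temperature and humidity inside the boxes.** Otherwise, site and treatment remain inseparable. Flag older records with that problem.

4. **Verify the effect in our colony.** The evidence comes from one laboratory and another species. Divide several enrolment samples between dark and lit cups in one incubator, and compare meal sizes in a subsample. Fit binomial prevalence and negative binomial count models, with lighting fixed and feed and cup random.

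5. **Report 100 × (1 − follow-up/enrolment) for prevalence and intensity, with the enrolment values.** Both measures are needed because prevalence levels off in heavily infected groups.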